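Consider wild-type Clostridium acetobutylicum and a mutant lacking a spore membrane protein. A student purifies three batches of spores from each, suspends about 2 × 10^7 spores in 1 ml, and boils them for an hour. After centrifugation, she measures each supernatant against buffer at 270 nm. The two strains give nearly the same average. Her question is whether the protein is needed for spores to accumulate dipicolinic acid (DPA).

Declaring the protein dispensable would confuse equal sums with equal parts. Absorbances add, so a boiled extract gives

A(boiled) = B + kD,

where D is the DPA concentration released by heat, k is its absorbance per unit concentration, and B comes from everything else in the sample. Zeroing on buffer leaves B intact. A mutant with large B and negligible D can thus equal the wild type, however often it is reread.

Two unknowns require a second measurement. An identical aliquot kept at 37°C for that hour gives

A(unboiled) ≈ B, and hence D ≈ [A(boiled) − A(unboiled)] / k.

Because B changes from batch to batch, each batch must supply its own unboiled aliquot. This also reveals whether B is large in this species, which is not established.

The subtraction assumes that boiling frees only DPA and that none escaped beforehand. Absorbance cannot verify either assumption, so assay both supernatants by terbium fluorescence, exciting at 270 nm and detecting at 545 nm against buffer-matched standards. Given good spike recovery, their difference measures D specifically, while substantial unboiled signal suggests leakage or premature germination.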